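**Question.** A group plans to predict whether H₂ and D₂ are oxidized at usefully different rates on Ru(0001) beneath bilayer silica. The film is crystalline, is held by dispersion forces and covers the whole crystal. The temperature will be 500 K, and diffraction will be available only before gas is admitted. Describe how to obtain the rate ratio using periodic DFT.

**Model answer.** The reaction occurs under a cover whose working position is neither bonded in place nor observed. Any single treatment of such a cover assumes an alignment, which can alter barriers, probably by changing what lies above each transition state.

For silica, individual shifts reach about 0.7 eV, with no common direction. The isotope effect might therefore be assigned to the wrong controlling step.

Compute the pathway twice from the optimized structure, once with the film fully relaxed and once with its x and y fixed but z free. Avoid freezing it outright, which prevents lifting. Find barriers within each series, including hydrogen entry and water escape, and add vibrational free energies for each isotope. Solve the two kinetic models separately, quoting one rate ratio if they agree and a range if they differ.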